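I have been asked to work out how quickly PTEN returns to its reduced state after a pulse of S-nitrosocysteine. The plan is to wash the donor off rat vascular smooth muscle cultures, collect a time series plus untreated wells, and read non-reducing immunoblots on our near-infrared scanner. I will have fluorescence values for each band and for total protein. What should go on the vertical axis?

My instinct is oxidized over total PTEN, but no scanner can count protein that the blot misses. With this treatment in rat aortic cells, at least one monoclonal barely registers the oxidized form. If mine behaves likewise, recovery would look nearly complete too early.

I need every time point run with and without DTT, normalized to total protein. Should the unreduced bands always sum to the DTT signal, the ratio stands. Should they fall below it while DTT restores the untreated level, I will plot percentage loss of the reduced band against time, using the lanes without DTT.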